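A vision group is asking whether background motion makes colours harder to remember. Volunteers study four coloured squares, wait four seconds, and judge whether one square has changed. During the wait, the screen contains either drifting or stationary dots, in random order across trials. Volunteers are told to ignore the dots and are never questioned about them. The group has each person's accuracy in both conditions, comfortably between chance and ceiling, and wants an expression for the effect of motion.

The natural first move is to compare the two accuracies, and here it is correct. Filling a delay becomes misleading when the filler is a second task that can take priority and conceal its own cost. Testing mutual interference then requires shared onsets, simultaneous probes and one late question. These dots carry no task, so there is no second cost to conceal.

Let b be the log odds of answering correctly with stationary dots, and let motion subtract c. Then ln[s/(1−s)] = b and ln[m/(1−m)] = b − c, for stationary accuracy s and moving accuracy m. Subtracting gives c = ln[s/(1−s)] − ln[m/(1−m)].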